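A hasty reader would say that mitochondrial division doesn't help yeast mothers keep protein aggregates from their buds, since mothers lacking the division gene DNM1 retain them well. But unopposed fusion builds mitochondrial nets, which trap aggregates in another way. Deleting the fusion gene FZO1 too prevents the nets and exposes the defect.

Any component can look idle when a second mechanism preserves the result.

**Exercise**

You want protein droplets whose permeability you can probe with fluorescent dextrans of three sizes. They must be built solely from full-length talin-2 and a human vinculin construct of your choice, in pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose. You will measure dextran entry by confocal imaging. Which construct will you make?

**Solution**

The obvious candidate, the "activated" mutant N773A/E775A, removes one of two means to the same end, leaving the other to conceal the change. Its weakened head–tail contact corresponds to lost division, vinculin's second contact to the nets, and continued closure to continued retention. You would get essentially no droplets and might dismiss vinculin as a driver. Unlike the nets, this backup exists before you mutate anything, so it must be disrupted directly.

To condense closed talin-2 unaided, vinculin needs both contacts broken. Make the full-length protein with N773A/E775A and K944Q/R945Q/K1061Q. The isolated talin-binding domain is no substitute. Titrate both proteins from 1 to 6 µM, wait an hour, and confirm that droplets fuse before adding dextrans.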